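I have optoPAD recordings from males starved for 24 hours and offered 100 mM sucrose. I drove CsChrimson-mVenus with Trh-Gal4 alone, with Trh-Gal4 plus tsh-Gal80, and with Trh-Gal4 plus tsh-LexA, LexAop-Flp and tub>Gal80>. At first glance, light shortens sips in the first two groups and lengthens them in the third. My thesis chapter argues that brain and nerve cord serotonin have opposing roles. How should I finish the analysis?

The reversal cannot yet support that argument. Your third genotype probably includes a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells resemble sugar-responsive neurons in location and could lengthen sips even while broad brain activation shortens them. That possibility is untested, but it fits your observations too.

Your priority is to co-stain several flies of that exact genotype for mVenus and serotonin and count the labeled cells in both clusters. Examine the tsh-Gal80 flies as well, since the patterns may overlap.

Next, add fed flies and compare each group with unlit siblings and lit genetic controls. Analyze sip lengths and the gaps between sips separately. Divide the mean difference by the pooled standard deviation for roughly normal data, and otherwise calculate P(test > control) − P(test < control).

Unless the brains prove unlabeled, build the chapter around a combined nerve cord, SEL and PLP population. A selective SEL driver would test the brain explanation. Crediting the cord requires the effect to persist after confirmed removal of brain expression.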